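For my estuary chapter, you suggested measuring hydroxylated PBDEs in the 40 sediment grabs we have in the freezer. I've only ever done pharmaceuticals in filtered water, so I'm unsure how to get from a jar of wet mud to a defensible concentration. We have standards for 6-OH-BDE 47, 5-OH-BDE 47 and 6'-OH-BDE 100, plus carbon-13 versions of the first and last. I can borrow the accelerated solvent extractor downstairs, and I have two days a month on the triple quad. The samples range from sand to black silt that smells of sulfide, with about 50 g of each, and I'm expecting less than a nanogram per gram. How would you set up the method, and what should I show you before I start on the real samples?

I'd use mild extraction and isotope dilution LC-MS/MS, proven first on spare sand and black silt.

- Homogenize, freeze-dry a subsample, and measure moisture and organic carbon. Spike 5 g with about 2 ng of each label, using labeled 6-OH-BDE 47 for 5-OH-BDE 47 too.
- Shake three times with 20 mL of 1:1 dichloromethane/methanol at room temperature. ASE saves labor and may extract aged residues better, but compare it first.
- Remove sulfur with activated copper, exchange into hexane and clean up on deactivated silica, establishing the fractions with standards. Finish in 200 µL of methanol.
- Use C18, a water/acetonitrile gradient and negative electrospray, monitoring bromide fragments. Calibrate over roughly 0.1–50 ng/mL, as 0.1 ng/g gives 2.5 ng/mL.
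- 6'-OH-BDE 100 and its label can convert to a slightly earlier-eluting product, especially with ASE. Locate both peaks from each injection's labeled channel and sum them in each channel before taking the ratio, in standards too. Their responses may differ, so check accuracy with your spikes.

Before starting, show me clean blanks, separation of the two tetrabrominated isomers, and triplicate spikes in both sediments, aiming for 70–130% corrected recovery and RSDs below 20%. Include post-extraction spikes for suppression and a detection limit from seven low spikes. Bring the full native and labeled chromatograms, because extra labeled peaks reveal conversion that summaries hide.

Have extracts ready before your instrument days, allowing two months for validation. Then run batches of ten with a blank, duplicate and matrix spike, reporting ng/g dry weight and keeping half of each jar frozen for repeats.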